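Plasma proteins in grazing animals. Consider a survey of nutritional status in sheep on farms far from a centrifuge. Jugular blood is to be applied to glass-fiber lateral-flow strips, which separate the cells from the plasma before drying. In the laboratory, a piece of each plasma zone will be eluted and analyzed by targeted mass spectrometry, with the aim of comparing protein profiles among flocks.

A uniform appearance does not ensure uniform recovery. For healthy human blood on one design, the 5 mm nearest the red cells yields roughly double the protein per area of the next 15 mm, so sampling runs from 5 to 20 mm. For sheep, check these distances: divide three strips from one draw into 5 mm sections, elute in equal volumes and compare unnormalized total protein per area. Omit any high first band and always start where recovery flattens. Preserve raw readings, and as a first correction for strip variation, multiply each by mean total protein across strips over that strip's total.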